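In whole bovine discs cultured for about five days with periods of free swelling, the outer annulus of vehicle-injected controls becomes wetter than fresh tissue, while that of papain-treated discs stays near fresh values. The usual treated-versus-vehicle comparison therefore suggests dehydration, although it is the controls that have moved away from fresh values. Include uncultured day 0 discs to see which group changed.

Results differ between labs, so check your own system before interpreting a hydration gap. Compare outer annulus water content in day 0 and vehicle-cultured discs from about five animals, and use that pilot to size your experiment.

Fresh versus cultured is not a like-for-like test of free swelling, because injections, loading and elapsed time could also contribute. One possible cause is that removing surrounding muscle and ligament lets the annulus swell. Why papain-treated discs stay near fresh values is unknown. Papain might cause a real water loss that offsets swelling, so matching day 0 does not show that tissue is unaffected or protected.

1. Randomize discs from each animal to day 0, vehicle and treatment groups. Standardize washing, and sample day 0 discs at the start of the experiment, without injection or loading.

2. Harvest cultured groups at the same point in the loading cycle, such as after overnight recovery.

3. Take about 50 mg each of outer annulus, inner annulus and nucleus, keeping them separate.

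4. Weigh immediately, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.

5. Compare all three groups within each region, accounting for animal and adjusting confidence intervals for multiple comparisons. Claim a match only when the interval lies within a margin chosen beforehand.

6. Confirm digestion by measuring glycosaminoglycan in tissue and medium. Papain can remove about half of nucleus glycosaminoglycan while barely changing hydration after free swelling.

The pattern applies to bovine tail discs loaded for 2 hours daily at 0.02–0.2 MPa and injected with PBS or 50 μL of 3.25 U/mL papain. Check before relying on it with other species, enzymes, media, durations or confinement. Expect little hydration shift in the inner annulus or nucleus. The vehicle comparison still measures the treatment's effect within culture, and it suffices for judging dehydration where controls demonstrably match fresh tissue.

By default, set aside one day 0 disc per animal and report each region against both references. Call treated tissue dehydrated relative to fresh tissue only when it falls below day 0.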